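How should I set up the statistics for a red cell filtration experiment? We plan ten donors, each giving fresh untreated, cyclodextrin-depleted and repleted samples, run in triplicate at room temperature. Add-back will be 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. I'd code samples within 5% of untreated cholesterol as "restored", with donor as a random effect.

Look first at that label, which turns an amount into a claim of recovery. When recovery takes more than resupply, such a rule files failures among the successes. It's like counting stem-cell-derived pancreatic progenitors as usable from their markers, when marked cells may produce few insulin-making descendants. Your "restored" group would include unrepaired cells, and the model would seem to show that cholesterol doesn't matter, however many donors you added.

Your regimen brings content back but leaves cholesterol-enriched rim domains missing and filterability impaired. Image live aliquots with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), recording domains per cell face and the fraction at the rim. There's no validated cutoff, so fix tolerances beforehand from untreated replicates. Keep your donor effect, but code samples that pass on content alone separately from those passing all three measures.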